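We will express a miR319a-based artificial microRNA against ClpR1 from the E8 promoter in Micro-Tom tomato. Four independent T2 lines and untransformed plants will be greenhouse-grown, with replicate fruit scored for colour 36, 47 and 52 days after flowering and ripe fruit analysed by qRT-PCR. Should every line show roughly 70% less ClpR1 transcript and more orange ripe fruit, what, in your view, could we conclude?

The obvious reading is that lowering ClpR1 during ripening changes fruit pigmentation, so normal ClpR1 levels are needed for full red colour. This is biologically reasonable, since ClpR1 belongs to the plastid Clp protease complex, and carotenoids accumulate as chloroplasts become chromoplasts.

The main thing that could undo it is that the plants are orange for a reason unrelated to the knockdown, since the controls never went through transformation. An insertion could disrupt a pigment gene, or tissue culture could introduce a heritable change. However, either accident would have to produce the same colour in four independent lines, which is very unlikely. Silencing of an unintended gene would be shared by all four, but plant microRNAs need extensive complementarity, so a design ordinarily screened against the tomato transcriptome is unlikely to hit a colour gene by chance.

General poor growth is also an unlikely explanation, because E8 acts mainly in ripening fruit. Scoring at 36, 47 and 52 days after flowering lets you see whether the lines begin ripening on schedule and then settle at a different colour.

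The straightforward reading holds. A roughly 70% reduction in transcript with orange ripe fruit in every line is good evidence that ClpR1 contributes to normal ripening colour, most plausibly through plastid protein turnover. Pigment analysis by HPLC would then tell you whether the orange reflects less lycopene, more β-carotene or both.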